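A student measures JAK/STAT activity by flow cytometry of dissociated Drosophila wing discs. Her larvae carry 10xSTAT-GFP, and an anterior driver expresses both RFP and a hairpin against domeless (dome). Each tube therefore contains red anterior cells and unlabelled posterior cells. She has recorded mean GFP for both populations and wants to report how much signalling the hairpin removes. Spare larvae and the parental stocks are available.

**Question 1. Can the unlabelled cells represent normal signalling?**

They cannot. Before dissociation, they shared a tissue with the depleted cells. JAK/STAT restricts expression of its secreted ligand, Unpaired (Upd), so losing Dome or Stat92E increases ligand production. The depleted cells cannot respond, but posterior cells can, and they carry the resulting extra GFP into the cytometer. A red-to-unlabelled ratio combines a fall in one population with a rise in the other. It makes the hairpin look too effective and conceals the posterior response.

**Question 2. How should she measure and interpret the two populations?**

The essential addition is a separate control with the same driver, RFP and reporter but no dome hairpin. She should match stage, dissociation and instrument settings, gate live single cells, and subtract autofluorescence measured in discs without GFP. For each gate, she then calculates:

Relative activity = mean GFP in knockdown/mean GFP in the same gate of the control.

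She should expect a value below one for red cells and above one for unlabelled cells. The size and range of the rise are not established, and averaging a whole compartment may dilute it, so she should also image intact discs.

In those discs, she should follow upd by in situ hybridization through third instar, looking for strong anterior expression that fails to resolve into hinge spots. She should also score the posterior for reduced mirror and ectopic Nubbin, because the extra signal can change fate.

**Question 3. How could she keep the perturbation local and test the explanation?**

She should use dominant-negative Dome, which lacks the intracellular domain and traps Upd. It spares neighbours a comparable increase, though its block may be milder. To test ligand dependence, she can coexpress it with a dome hairpin directed at the deleted region, so that the trap escapes silencing. Any ectopic wings should disappear if escaping Upd caused them.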